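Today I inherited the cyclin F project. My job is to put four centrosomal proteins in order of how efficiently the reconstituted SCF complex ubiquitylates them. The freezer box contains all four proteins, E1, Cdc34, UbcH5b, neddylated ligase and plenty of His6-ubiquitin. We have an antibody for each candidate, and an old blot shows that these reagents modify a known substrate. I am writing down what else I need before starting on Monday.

I should order untagged ubiquitin and use it for the entire ranking. The freezer stock is tempting, but a His6 tag can make one good substrate look poor while another reacts normally. The old blot therefore tells me nothing about how my four candidates tolerate it. The effect is only sparsely documented, and neither surface charge nor switching to Flag would let me assume safety.

Each reaction will contain 0.2 µM candidate, 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM ligase and 5 mM Mg-ATP. I will run the two E2s separately at 30°C, alongside ligase-free controls, and quench in SDS buffer at 0, 2, 5, 15, 45 and 90 minutes.

Four antibodies will give incomparable ladders, so I will quantify each unsaturated, unmodified band, U. The initial ligase-dependent slope of 1 − U(t)/U(0) will set the order for each E2.

If we later need the tagged stock, I will first validate it against untagged ubiquitin on every candidate.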